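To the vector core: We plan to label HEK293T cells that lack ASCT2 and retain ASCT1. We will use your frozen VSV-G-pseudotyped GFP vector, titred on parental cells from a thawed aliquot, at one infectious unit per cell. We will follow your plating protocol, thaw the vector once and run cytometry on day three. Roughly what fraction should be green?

Reply: People usually worry about losses on freezing, but our titre already includes one thaw.

You are also carrying a dose from one setting into another, which misleads if its effect depends on what differs between them. An oxidant dose that bacteria outgrow in broth can prevent all colonies on agar, probably because scattered cells cannot use it up together.

Your knockout would matter in that way if our titre depended on ASCT2. With the BaEV envelope it does, and human ASCT1, though a listed receptor that supports fusion, leaves an effective titre at least a thousandfold lower.

VSV-G enters through the LDL receptor family and needs neither transporter, so our figure applies. Expect about 1 − exp(−1), or roughly 60%, to be green. Use the dose as planned, with no added margin, and read the cells on day three.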